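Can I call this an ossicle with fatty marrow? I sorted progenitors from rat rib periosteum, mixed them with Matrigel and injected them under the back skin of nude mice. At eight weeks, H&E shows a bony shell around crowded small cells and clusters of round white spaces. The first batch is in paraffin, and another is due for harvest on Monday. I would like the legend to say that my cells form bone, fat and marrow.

Hold that legend, because residual Matrigel can leave convincing imitations of adipocytes even this late. For now, write "clear vacuolar spaces of undetermined identity."

Stain your existing blocks for perilipin. On Monday, freeze part of each graft for Oil Red O, since paraffin processing extracts lipid. Take a fat pad through both procedures as a positive control. Perilipin rims backed by lipid staining establish fat. If the control works and the spaces fail both stains, report them as non-adipocytic and probably residual matrix. That is an inference by exclusion, and some ossicles do contain real fat.

The crowded cells might be inflammatory. Compare them with femoral marrow, looking for several developing blood lineages, megakaryocytes and sinusoids holding red cells. Run flow cytometry on fresh graft tissue for lineage-negative, Sca-1-positive, c-Kit-positive progenitors, ideally confirming across harvests that these persist as inflammation fades. Such findings justify "marrow-like."

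Finally, co-stain rat RT1a with osteopontin, and use mouse-specific CD45. Expect rat bone and mouse blood cells, and credit your population only with confirmed donor tissues.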